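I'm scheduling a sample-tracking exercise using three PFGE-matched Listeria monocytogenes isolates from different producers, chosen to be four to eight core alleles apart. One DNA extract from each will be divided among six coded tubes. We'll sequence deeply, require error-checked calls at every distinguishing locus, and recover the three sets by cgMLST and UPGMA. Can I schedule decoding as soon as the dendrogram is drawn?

With such narrow gaps between sources, it's reasonable to ask whether similarity will sort them correctly. It can fail when members of a group have diverged further from each other than from a neighbor. In Listeria outbreaks, that lets UPGMA admit an unrelated isolate, so investigators turn to neighbor-joining clades and confirm across the whole genome.

But divergence within the group is essential to that failure, and your six tubes contain the same extract. Nothing evolves between aliquots. Each set should sit at essentially zero distance, while the loci separating the sets will all be called. UPGMA will therefore join matching tubes first. Go ahead and decode straight from the dendrogram.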